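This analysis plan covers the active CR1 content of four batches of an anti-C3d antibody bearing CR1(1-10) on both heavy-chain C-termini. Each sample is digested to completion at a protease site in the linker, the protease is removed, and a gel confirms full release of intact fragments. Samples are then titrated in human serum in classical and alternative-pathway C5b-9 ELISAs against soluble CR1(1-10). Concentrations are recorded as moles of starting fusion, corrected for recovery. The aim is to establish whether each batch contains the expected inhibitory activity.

Most analysts would begin by counting two fragments per antibody and predicting twice the monomer's molar potency in both pathways. That prediction is appropriate here.

Counting fails when the two fragments remain joined during the assay. An intact fusion of this format can be about 6 to 12 times as potent as monomer in the alternative pathway, probably because its units bind neighboring C3b molecules together, while classical potency stays near twofold. These samples are completely cleaved before they meet serum. Each mole of starting fusion supplies two moles of independent monomer, with no tether to support bivalent binding. One expectation will therefore serve both assays.

1. Each digest and the reference will be run on the same plate at the same serum dilution, across enough concentrations to define both plateaus.
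2. Controls will include reference carried through the digestion procedure, a digestion blank and the parent antibody. The processed reference should retain its potency, and the other two should not inhibit.
3. For each pathway, we will calculate R = IC50(monomer) / IC50(digest), expressing the digest in moles of starting fusion. The expected R is two, and R/2 estimates activity per released fragment relative to the reference.
4. Both pathways will have a provisional range of 1-3. This is a judgment allowing for assay noise. It will be replaced by the mean of log R plus or minus three standard deviations from independent runs of verified batches.
5. Low ratios will prompt checks of concentration, recovery and inactivation. High ratios will prompt checks of the reference, concentration and aggregation, and a second look at the digestion gel.
6. Hemolysis will be used to confirm any unexpected finding.

A batch near two in both assays will be reported as having the expected active CR1 content. That conclusion will not extend to the potency or C3d binding of the undigested molecule.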